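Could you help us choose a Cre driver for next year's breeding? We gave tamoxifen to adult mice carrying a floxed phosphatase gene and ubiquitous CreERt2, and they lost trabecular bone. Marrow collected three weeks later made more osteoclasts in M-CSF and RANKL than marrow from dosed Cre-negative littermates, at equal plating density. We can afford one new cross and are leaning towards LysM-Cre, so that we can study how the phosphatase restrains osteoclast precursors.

Counts like yours arise in two stages. Precursors first spend weeks among mutant stroma, cytokines and hormones, which may prime them or change their proportions. They then differentiate in your dish. Equal plating does not undo the first stage, which could produce the whole increase. A myeloid cross might therefore cost you a year and show nothing, so test the premise before breeding.

1. Grow marrow macrophages from floxed CreERt2 mice and Cre-negative littermates that have never had tamoxifen.
2. Divide each preparation between vehicle and 4-hydroxytamoxifen before adding RANKL. Try 300 nM for 72 hours, adjusting for deletion and viability.
3. Verify loss of the phosphatase by immunoblot or genomic qPCR, since reporters can exaggerate deletion.
4. Differentiate at your usual RANKL dose and a submaximal one, with M-CSF alone as the negative control. Measure TRAP-positive multinucleated cells, secreted TRAP and hydroxyapatite resorption.
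5. Calculate treated minus vehicle for each donor, then subtract the Cre-negative mean from the Cre-positive mean. Compare the confidence interval with your original increase.

If the increase reappears, an intrinsic role is supported and LysM-Cre is a sensible choice. If deletion is efficient and the interval lies near zero, excluding your original effect, other cells are the better target. An osteoblast-lineage driver would be a candidate, especially if you find raised RANKL in mutant bone. If the interval covers both possibilities, add donors to this experiment before choosing.

A negative culture can miss roles in earlier progenitors or roles needing signals absent from the medium, and paralogues may compensate unless deleted together. How often the donor environment misleads is unknown, because the evidence comes from one mouse kinase family. For now, describe your marrow as having greater osteoclast-forming capacity, with the site of gene action unresolved.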